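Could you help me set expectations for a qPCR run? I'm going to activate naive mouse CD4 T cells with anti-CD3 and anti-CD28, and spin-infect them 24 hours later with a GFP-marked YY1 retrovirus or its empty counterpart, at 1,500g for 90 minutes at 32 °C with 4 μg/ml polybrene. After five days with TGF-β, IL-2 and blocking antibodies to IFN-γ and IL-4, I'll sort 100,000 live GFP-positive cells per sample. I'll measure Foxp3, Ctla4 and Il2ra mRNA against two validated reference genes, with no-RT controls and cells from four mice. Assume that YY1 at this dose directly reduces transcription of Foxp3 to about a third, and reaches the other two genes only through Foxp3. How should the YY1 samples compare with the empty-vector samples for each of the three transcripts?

One concern is that YY1 could alter survival or division, leaving fewer Foxp3-expressing cells among those sorted. Sorting equal numbers of live GFP-positive cells and using validated references removes differences in input, though not selective outgrowth. To rival a threefold repression, however, selection would have to act strongly and specifically against Foxp3-positive cells. Nothing given suggests that, and direct repression is assumed. Comparable viability and GFP-positive fractions over time would be reassuring.

The other consideration is how fully the downstream genes follow Foxp3. It promotes both Ctla4 and Il2ra, but activated CD4 cells also express them without it, through receptor stimulation and, especially for Il2ra, IL-2 signalling through STAT5. Only the Foxp3-dependent share will fall. As a rough illustration, if half of a transcript's expression depended proportionally on Foxp3, it would drop to two thirds of control.

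Foxp3 mRNA should therefore be about a third of the empty-vector level, or roughly 1.6 cycles later after normalisation. Ctla4 and Il2ra should also be lower, probably by less, with shifts of roughly a cycle or under. Il2ra may show the smallest change because IL-2 is supplied, and a modest decrease would be fully consistent with the assumed mechanism.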